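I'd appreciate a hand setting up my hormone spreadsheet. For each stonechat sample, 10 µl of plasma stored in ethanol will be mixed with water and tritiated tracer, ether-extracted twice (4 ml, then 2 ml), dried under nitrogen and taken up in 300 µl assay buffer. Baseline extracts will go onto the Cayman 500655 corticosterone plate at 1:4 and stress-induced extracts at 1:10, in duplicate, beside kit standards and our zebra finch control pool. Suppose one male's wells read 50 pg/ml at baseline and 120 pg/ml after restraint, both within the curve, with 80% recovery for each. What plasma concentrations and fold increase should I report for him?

Following the corticosterone through, it sits stably in ethanol, freed from its denatured binding proteins, then moves into ether and survives drying. The tracer shares its extraction losses, so the recovery correction is appropriate.

Some lipid travels with it and could disturb antibody binding unequally at your two dilutions. However, proteins and salts stay behind, and the plasma is effectively diluted 120-fold or 300-fold, so appreciable interference is unlikely.

In the well, the hormone also meets its tracer, which the antibody reads as corticosterone. A typical spike of 2,000 dpm at 80 Ci/mmol adds roughly 4 pg, against calculated totals of 75 and 450 pg. That is about 5% at baseline and 1% after restraint. You can subtract your actual spike mass, but only a much heavier spike would change the picture.

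In your spreadsheet, multiply the well reading by the plate dilution and by 30 (300 µl from 10 µl of actual plasma), then divide by recovery and by 1,000. Baseline is 50 × 4 × 30 / 0.8 / 1,000, and restraint is 120 × 10 × 30 / 0.8 / 1,000. Report 7.5 ng/ml at baseline and 45 ng/ml after restraint, a sixfold increase.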